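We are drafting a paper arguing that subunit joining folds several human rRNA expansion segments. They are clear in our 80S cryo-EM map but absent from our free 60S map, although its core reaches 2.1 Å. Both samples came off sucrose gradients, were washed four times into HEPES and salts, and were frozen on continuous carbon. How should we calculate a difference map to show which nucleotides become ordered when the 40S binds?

Before subtracting maps, test whether your washes created the difference. Free subunits can lose peripheral order without sucrose, whereas 80S ribosomes reportedly tolerate its removal. Identical handling is therefore an inadequate control, and neither carbon nor a sharp core excludes damage.

Check whether the absent segments share a face that could touch an interface. Then prepare fresh 60S, diluting the pool once, sixfold, to 12% sucrose and 90–100 mM KCl in HEPES buffer with magnesium and DTT. Calculate each solute in the diluent as (6 × target − pool)/5. Concentrate to roughly 2 µM, then dilute tenfold into sucrose-free grid buffer immediately before plunging, leaving 1.2% sucrose.

Reconstruct the old and new 60S from equal particle numbers and filter both to about 6 Å. Any segment that returns without a 40S points to a preparation artefact and should leave your claim. Use the new map for the 80S comparison, remembering that expansion segments retain some real mobility. The evidence for this protection is limited, so try neighbouring sucrose levels before interpreting whatever stays absent.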